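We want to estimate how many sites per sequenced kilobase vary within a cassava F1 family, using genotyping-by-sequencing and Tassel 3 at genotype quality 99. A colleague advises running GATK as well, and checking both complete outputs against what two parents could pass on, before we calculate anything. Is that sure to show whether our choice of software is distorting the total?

Yes, it will reveal an excess of non-segregating SNPs from one caller. Without it, your density could be badly inflated. In cassava, Tassel 3 at quality 99 can call around 30 times more spurious SNPs than GATK 3.4 at 20, while their segregating markers look equally accurate. The check won't catch errors that fit inheritance, and it hasn't been benchmarked on independent genotypes.

Remove unrelated samples, repeats and fixed non-reference sites. Keep sites about 80% called or better after quality filtering, and leave minor allele frequency (MAF) unfiltered. Using each site's heterozygous fraction, Ho, count errors as follows.

- Below 0.2, count calls containing the minor allele.
- At 0.2–0.8 with MAF ≤0.37, count minor-allele homozygotes.
- At 0.2–0.8 with higher MAF, count homozygous parents.
- Above 0.8, count homozygous offspring.

Tune the cutoffs to equalise calls in the middle classes, then count low-Ho SNPs on one chromosome. If Tassel has several times more, or both have many, drop that class throughout the genome before calculating density.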